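Dye-filled tubes are used to check that a photoacoustic scanner records spectra faithfully. In narrow PTFE tubing, however, indocyanine green can give a ring-shaped image and a displaced peak, probably because it clumps on the wall.

Similarly, an enzyme that splices sugar chains can seem to prefer soluble substrates to cellulose, probably because it becomes stranded on the fibres. Both measurements assume that molecules remain free beside an abundance of surface.

**Worked case.**

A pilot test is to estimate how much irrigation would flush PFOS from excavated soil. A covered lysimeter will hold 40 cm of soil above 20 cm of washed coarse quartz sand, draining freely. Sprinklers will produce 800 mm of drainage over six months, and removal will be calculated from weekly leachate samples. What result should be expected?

This calculation also assumes free passage through a material rich in surface, where trace solutes tend to be held up. With sand in place of tubing or cellulose, PFOS leaves the soil but goes uncounted. Flushing will appear less effective than it is.

Changing the mineral is unlikely to help, because PFOS lodges at air-water interfaces between the drained grains. A provisional allowance is 65 mm of drainage per centimetre, or 1,300 mm here.

Design instead for less than 80 mm, using mesh alone or minimal coarse gravel. Validate the base against a conservative tracer at the sprinkling rate, as saturated tests can pass misleadingly. Afterwards, extract any gravel with its pore water and add that PFOS to the amount removed.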